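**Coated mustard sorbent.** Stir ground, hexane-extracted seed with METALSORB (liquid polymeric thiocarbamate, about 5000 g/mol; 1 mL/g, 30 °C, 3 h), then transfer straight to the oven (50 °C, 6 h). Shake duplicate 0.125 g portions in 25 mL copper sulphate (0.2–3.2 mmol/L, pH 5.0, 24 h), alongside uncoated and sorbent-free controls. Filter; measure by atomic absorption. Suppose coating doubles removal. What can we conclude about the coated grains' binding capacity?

I'm picturing one METALSORB chain, a water-soluble polymer made to precipitate dissolved metals. For three hours it mixes with the seed, where it may adsorb or simply stay in the surrounding liquid. Then it goes straight into the oven. With no wash or deliberate crosslinking, it dries onto the grains whether or not it is attached.

Next it meets 25 mL of copper solution and is shaken for a day. If loosely held, it can dissolve, capture copper and form a separate floc. The filter catches that floc along with the grains, and atomic absorption records the copper as removed. I might have expected leaching to lower removal, but here escaped polymer keeps working. Neither control reveals this, since neither contains polymer.

Is there enough to matter? Each flask holds 5–80 µmol of copper. Each portion carries the residue of roughly 0.1 mL of product, plausibly tens of milligrams of polymer and on the order of 100 µmol of sulphur ligands. Even partial release could account for the doubling. Copper may lock some chains onto the grains, but I can't tell that fraction from the filtrate.

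So I can conclude that the seed and polymer together remove twice as much copper, but not that the grains' binding capacity doubled. Precipitation by loose polymer probably contributes substantially. I'd wash the coated grains until sulphur or organic carbon release levels off, then repeat the isotherm against equally washed uncoated seed. I'd also add copper to filtered, copper-free leachates of both materials and refilter, to measure removal without any grains present.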